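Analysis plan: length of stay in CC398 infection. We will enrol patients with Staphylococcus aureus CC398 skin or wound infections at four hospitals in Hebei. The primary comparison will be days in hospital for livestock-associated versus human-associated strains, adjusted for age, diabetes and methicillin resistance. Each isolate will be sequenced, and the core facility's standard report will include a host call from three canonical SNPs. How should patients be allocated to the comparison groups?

Allocation will follow phylogenetic placement. A "human" SNP call will be coded only as "outside the classic livestock clade", because in China it covers both hospital MRSA and a separate, mostly animal clade. Grouping by that call could put livestock-associated strains in both arms and distort the comparison.

Before viewing outcomes, we will build a recombination-masked tree of study isolates, classic livestock references, and regional animal and human genomes, including methicillin-susceptible isolates. Local genomes of known animal origin will be SNP-typed and included to check whether the regional clade, known from data up to 2019, is present here.

Host, scn, chp, sak and tet(L) will be mapped onto the tree. An incomplete immune evasion cluster with tet(L) will support livestock association but will not override placement, since neither feature is exclusive to that clade.

Animal exposure will be recorded by interview, as clade membership does not establish it. The primary model will compare patients in the classic and regional livestock clades with those in human-associated clades, with unresolved isolates reported separately.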